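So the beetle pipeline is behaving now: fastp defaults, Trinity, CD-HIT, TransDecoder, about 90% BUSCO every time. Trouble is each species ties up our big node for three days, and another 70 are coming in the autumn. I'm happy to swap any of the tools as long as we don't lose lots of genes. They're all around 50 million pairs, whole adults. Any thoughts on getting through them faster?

I'd swap Trinity for rnaSPAdes and keep the rest. Assembly is almost certainly where your three days go, and rnaSPAdes is typically several times faster with similar BUSCO completeness. For 50 million pairs I'd expect hours rather than days. Start with 16 threads, a 100 to 120 GB memory limit and the automatic k-mer sizes, adding the strand option if your libraries are stranded. Use transcripts.fasta, since the hard-filtered version can drop weakly expressed genes.

Then run several species at once. Assemblers scale poorly beyond a few dozen cores, so three or four modest jobs usually beat one that takes the whole node. Measure peak memory on the first few and size a job array from that, as they may also fit on ordinary nodes. Move fastp, CD-HIT, TransDecoder and BUSCO to smaller nodes regardless. Three at a time at twelve hours each would clear all 70 in about twelve days.

Before committing, rerun two or three finished species, including your most awkward one. Compare complete BUSCOs, read mapping rates and the number of Tribolium proteins recovered at near full length, because BUSCO alone can hide losses among weakly expressed genes. If you're within a couple of percentage points, switch. Lower transcript counts alone are no concern.

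If you need more speed, normalise to about 50 to 100 times coverage with BBNorm, keeping the minimum depth cutoff low to protect rare transcripts. Whole adults have some very abundant transcripts, so this removes plenty of reads. I'd avoid random subsampling, which loses rare genes.

SOAPdenovo-Trans is another very quick option, but it can lose many genes with trimming as light as fastp's defaults. Give it reads corrected with Rcorrector and trimmed with Trimmomatic (adapter clipping, SLIDINGWINDOW:4:15, MINLEN:30), and try k = 21 or several k-mers. It can then rival Trinity's completeness, though that may not hold for beetles, so put it through the same comparison first.

Should rnaSPAdes disappoint, keep Trinity but run it on a local SSD, since its many small files are slow on network storage. Check that normalisation is on, and distribute its second phase across ordinary nodes with --grid_exec. You could also reserve Trinity for any species that falls below about 85% BUSCO.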